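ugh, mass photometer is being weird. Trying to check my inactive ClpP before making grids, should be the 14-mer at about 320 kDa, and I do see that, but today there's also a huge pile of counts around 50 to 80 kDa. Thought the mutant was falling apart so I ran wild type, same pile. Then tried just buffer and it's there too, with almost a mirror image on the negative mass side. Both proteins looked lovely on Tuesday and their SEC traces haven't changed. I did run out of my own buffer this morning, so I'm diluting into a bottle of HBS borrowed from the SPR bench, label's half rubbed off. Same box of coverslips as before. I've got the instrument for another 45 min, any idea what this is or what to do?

My bet is detergent in the borrowed HBS. SPR buffers often contain 0.05% Tween 20 (P20), well above its CMC. Micelles bouncing on and off the glass give mirrored positive and negative counts at about that apparent mass. Since buffer alone does it, your ClpP is probably fine.

- Grab detergent-free SEC buffer, or make and filter 20 mM HEPES pH 7.5, 150 mM NaCl.
- Run a blank on a fresh coverslip and gasket. If it's quiet, dilute ClpP from stock to 10 to 20 nM 14-mer and remeasure. Recalibrate if your standard was in the HBS.
- If the pile persists, try ultrapure water. If that's noisy too, clean the coverslip, refocus, and check for oil bubbles and vibration.

Filtering won't remove Tween, so keep that bottle and today's dilutions away from your grids.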